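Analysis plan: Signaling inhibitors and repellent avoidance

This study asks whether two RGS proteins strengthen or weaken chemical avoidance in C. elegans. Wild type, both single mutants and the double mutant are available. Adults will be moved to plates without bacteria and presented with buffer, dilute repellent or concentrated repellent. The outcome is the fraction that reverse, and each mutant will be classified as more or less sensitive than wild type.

Assay every genotype at 10, 30, 45 and 60 minutes off food, with separate animals and wild-type controls at every point. For each dose, plot mutant minus time-matched wild-type response, test the genotype-by-time interaction, and extend curves that are still rising.

Classification will use whole curves because mutants can pass from apparently defective to hypersensitive on different schedules. With quinine, expect roughly 30 minutes for rgs-2 or rgs-3 alone and 45–60 for the double. Even one perfectly matched time could therefore give the wrong direction. These thinly supported timings are only starting points.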